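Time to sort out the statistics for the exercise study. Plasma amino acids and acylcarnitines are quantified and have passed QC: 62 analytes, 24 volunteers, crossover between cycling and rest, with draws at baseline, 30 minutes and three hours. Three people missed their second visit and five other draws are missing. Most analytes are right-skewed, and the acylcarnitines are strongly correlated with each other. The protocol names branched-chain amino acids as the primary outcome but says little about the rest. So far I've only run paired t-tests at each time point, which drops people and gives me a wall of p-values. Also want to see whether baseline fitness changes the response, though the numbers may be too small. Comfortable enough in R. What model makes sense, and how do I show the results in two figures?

Use a linear mixed model on log concentrations, one per analyte. It handles the skew and keeps all 24 volunteers without imputation, assuming the missingness is unrelated to the unseen values. With lmerTest and time as a factor, fit log(conc) ~ condition * time + period + (1 | id) + (1 | id:visit). The second random effect captures day-to-day shifts and can go if its variance is zero.

The condition by time interaction, tested with Kenward-Roger degrees of freedom, asks whether cycling changes the trajectory. Use emmeans to get the change from baseline during cycling minus that during rest at each later time, then exponentiate to give ratios with 95% intervals. Check the residuals, and repeat on the 21 completers as a sensitivity analysis.

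Unless the protocol specifies otherwise, make summed branched-chain amino acids your single primary test, with the three components as supporting detail. If it names them separately, use Holm correction. Record that choice now, acknowledging that you've seen the t-tests. Treat the other 59 analytes as exploratory, with Benjamini-Hochberg correction of their interaction tests, which copes well with positively correlated acylcarnitines.

For fitness, keep it continuous, center it, and fit condition * time * fitness for the primary outcome only. With 24 people you'll detect only a large effect, so report the estimate and interval as exploratory.

Figure one should show the branched-chain time courses, with faint individual lines behind the model's geometric means and intervals, colored by condition on a log axis. Figure two should be a heatmap of the log2 ratios for all 62 analytes, with columns for 30 minutes and three hours. Group rows by class, order acylcarnitines by chain length so their shared behavior shows, center the colors on zero, and mark analytes passing 5% FDR. The wall of p-values can then go in a supplement.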